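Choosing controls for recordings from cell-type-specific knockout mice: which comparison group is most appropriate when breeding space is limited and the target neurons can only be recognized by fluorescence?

Use Cre-positive, reporter-positive littermates that are wild type at the target locus. They label the same population and control for Cre effects. Cross flox/+ parents, one carrying Cre and the other homozygous for the reporter, and one pup in eight will be a control and one in eight a knockout.

If that takes too much space, consider these alternatives:

1. Cre-positive flox/+ littermates are most economical. Crossing Cre-positive flox/+ with flox/flox reporter homozygotes gives a quarter each of controls and knockouts, but check that losing one copy has no effect.
2. Injecting flox/flox mice with cell-type-specific viruses expressing Cre plus fluorophore, or fluorophore alone, works when a selective enhancer exists and postnatal deletion suits the question.

Cre-negative littermates won't light up with a Cre-dependent reporter. Genotype for the deleted allele too, to catch germline recombination. With some drivers, many fluorescent cells keep the target protein, so check yours in a pilot. Any you can identify independently of your outcome make useful extra controls within mutant slices.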